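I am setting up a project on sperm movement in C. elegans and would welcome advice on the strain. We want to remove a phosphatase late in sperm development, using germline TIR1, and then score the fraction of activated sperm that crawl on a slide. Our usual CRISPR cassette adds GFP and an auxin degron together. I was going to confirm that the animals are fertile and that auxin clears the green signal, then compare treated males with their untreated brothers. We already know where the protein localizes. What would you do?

I would change the cassette to a linker, a minimal degron and a short epitope such as HA. You have no need to image the protein, and GFP could cost it some activity. If crawling needs most of that activity, untreated sperm will already be impaired and auxin may appear to do nothing. Fertility and loss of green signal would not exclude this, because a fusion can support one function while failing at another.

Find edited animals with a co-CRISPR marker and PCR, make the allele homozygous, and establish the auxin exposure with an HA immunoblot time course.

Then score crawling in the TIR1 parent and the tagged strain, each with vehicle and auxin, on at least three independent occasions. Count the fraction moving, since those that move may have normal speed. Calculate the tagging cost as 1 − tagged vehicle/untreated parent, and the depletion effect as 1 − tagged auxin/tagged vehicle. You want a cost near zero and no auxin response in the parent.

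The case for smaller tags rests on little direct evidence, so keep this check. If the cost is large, try the other terminus.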